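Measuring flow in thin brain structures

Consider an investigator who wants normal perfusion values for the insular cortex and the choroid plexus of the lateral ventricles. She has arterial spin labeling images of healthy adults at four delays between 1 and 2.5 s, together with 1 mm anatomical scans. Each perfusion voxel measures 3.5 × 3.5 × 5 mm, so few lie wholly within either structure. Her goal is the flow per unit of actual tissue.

Both structures border cerebrospinal fluid (CSF), which belongs in the model by default. The conventional correction treats it as silent, yet labeled water enters it and is preserved by its long T1. The misplaced signal makes cortex read about a tenth too high and plexus nearly a third too high.

The investigator should express gray matter, white matter and CSF fractions at perfusion resolution, with the plexus assigned to gray matter. After fitting and subtracting the arterial contribution, she writes one equation per voxel:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

With the fractions p known, least squares across a 5×5 kernel yields the compartment signals m at each delay. A Buxton fit to mGM then gives perfusion.

The coefficient mCSF is only a nuisance parameter, since it absorbs leftover arterial signal. Measuring blood–CSF exchange requires echo times near 1.3–1.8 s.

These error sizes rest on limited human evidence without a ground truth. She can gauge the effect in her own images by dropping the last term and mapping where estimates increase.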